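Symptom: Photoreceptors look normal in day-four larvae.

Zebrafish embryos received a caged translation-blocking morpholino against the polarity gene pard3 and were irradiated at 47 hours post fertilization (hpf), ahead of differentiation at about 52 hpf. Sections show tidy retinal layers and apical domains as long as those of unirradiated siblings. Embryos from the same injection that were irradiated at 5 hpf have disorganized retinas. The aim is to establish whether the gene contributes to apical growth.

Most people would lengthen the exposure, but the early controls suggest that uncaging works. Instead, move irradiation to about 30 hpf, 22 hours before differentiation. Blocking translation leaves existing protein in place, and depletion can take nearly a day, so even a ten-hour lead may show nothing. Residual protein probably protects layering meanwhile. The precise delay is uncertain, so test 24, 30, 36 and 42 hpf, choosing the latest that gives a strong defect with intact layers. Stain for Pard3 at 52 hpf before concluding that it is dispensable.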